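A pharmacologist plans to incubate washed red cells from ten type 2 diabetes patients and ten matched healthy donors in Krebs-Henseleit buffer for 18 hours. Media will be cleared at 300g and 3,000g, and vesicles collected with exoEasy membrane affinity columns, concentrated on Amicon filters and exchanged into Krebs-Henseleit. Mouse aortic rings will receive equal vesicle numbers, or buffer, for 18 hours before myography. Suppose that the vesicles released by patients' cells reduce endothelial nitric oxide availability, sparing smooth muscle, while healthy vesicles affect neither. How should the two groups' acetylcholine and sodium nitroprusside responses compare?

Rings given patients' vesicles should relax less to acetylcholine than rings given healthy vesicles, with a lower maximum and possibly a rightward shift of the curve. Healthy vesicles should give responses like buffer alone. Sodium nitroprusside responses should be essentially the same in all groups.

Acetylcholine acts on endothelial muscarinic receptors, raising calcium and activating endothelial nitric oxide synthase. The nitric oxide diffuses into smooth muscle, stimulates soluble guanylate cyclase and causes relaxation through cyclic GMP. In mouse aorta, this pathway accounts for nearly all of the relaxation to acetylcholine, so reduced nitric oxide availability shows up clearly. Nitroprusside supplies nitric oxide independently of the endothelium, and the spared smooth muscle will respond normally.

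One might wonder whether the affinity columns could create the effect, since they can collect non-vesicular material and use an elution buffer unsuited to tissue. However, the vesicles are exchanged into Krebs-Henseleit, both donor groups go through the same steps, and the rings receive equal numbers. Any general harm from the preparation would also appear with healthy vesicles, which here have no effect. Starting from washed cells also leaves little plasma material to differ between the groups. The isolation method therefore does not change the prediction.

Impaired acetylcholine relaxation with preserved nitroprusside relaxation places the defect in the endothelium.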